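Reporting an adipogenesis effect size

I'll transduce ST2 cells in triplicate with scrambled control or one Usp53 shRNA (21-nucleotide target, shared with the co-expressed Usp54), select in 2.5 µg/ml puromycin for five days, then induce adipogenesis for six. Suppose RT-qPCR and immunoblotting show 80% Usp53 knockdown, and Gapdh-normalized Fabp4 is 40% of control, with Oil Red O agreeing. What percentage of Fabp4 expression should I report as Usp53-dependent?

An shRNA is processed into a guide that directs cleavage of transcripts carrying its complementary sequence, whichever gene they come from. Partial matches to unintended genes are always a possibility, but here you have a full 21-nucleotide match in Usp54, which these cells express. You should expect both genes to be knocked down.

You therefore can't report any percentage as Usp53-dependent. The 60% fall in Fabp4 could come from losing Usp53, Usp54 or both. The 80% knockdown confirms that you hit Usp53, and Oil Red O confirms that differentiation fell, but neither identifies the gene responsible. The scrambled control doesn't separate them either, and every replicate shares the same ambiguity.

What you could report is that an shRNA targeting a sequence common to Usp53 and Usp54 reduced Fabp4 expression by 60%. To assign an effect to Usp53, repeat with two independent shRNAs against sequences unique to it, and confirm that Usp54 is unchanged. Rescue with shRNA-resistant Usp53 at near-normal levels would strengthen that assignment.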